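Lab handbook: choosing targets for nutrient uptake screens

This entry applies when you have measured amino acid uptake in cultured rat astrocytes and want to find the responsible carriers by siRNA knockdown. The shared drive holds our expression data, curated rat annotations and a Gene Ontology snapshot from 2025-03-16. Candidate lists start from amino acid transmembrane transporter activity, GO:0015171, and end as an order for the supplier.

Approve the terms one by one before you pull any genes, and drop branches that do not describe amino acid transport.

1. Print the root and its is_a descendants with definitions and directly annotated genes. This shows how each candidate would get in.
2. Ask of each populated term what actually crosses the membrane. This step matters most, because evidence codes say nothing about whether a term has the right parent.
3. Follow doubtful terms back to the root, so that you cut at the faulty link. In our snapshot, glutamate-gated ion channels (GO:0004970) sit under the root even though glutamate is merely their trigger.
4. Exclude each misplaced term together with its descendants. Otherwise, more specific receptor terms will still supply targets.
5. Select genes by direct annotation to approved terms, because propagated lists may contain the error already. Retain genes with separate, valid transport evidence.
6. Sort the order by protein family, so that leftover receptors or missing carriers stand out.

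Repeat the review whenever the snapshot changes. This one known fault does not tell us how common others are, and if every contributing term fits, nothing needs cutting.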